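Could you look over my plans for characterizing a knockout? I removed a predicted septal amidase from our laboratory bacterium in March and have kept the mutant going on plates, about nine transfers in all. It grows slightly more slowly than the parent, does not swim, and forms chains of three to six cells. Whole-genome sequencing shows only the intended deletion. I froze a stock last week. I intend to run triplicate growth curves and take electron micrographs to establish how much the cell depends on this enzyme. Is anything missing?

The main thing missing is a newly made mutant. Amidase mutants can recover much of their growth and lose their longest chains within roughly five transfers, with no suppressor detectable by sequencing. Your replicates could give very precise measurements of a strain that has already recovered. This behavior is known from qualitative evidence in one species, so I cannot tell you whether yours changed or by how much. Here is how to find out.

1. Remake the deletion, since last week's stock is too late. Freeze several independent isolates as soon as you pick them. Wait for slow colonies and keep the sticky ones. Log every transfer, including construction steps.

2. Record colony size, texture and cell shape that same day. Work on agar first, because a badly affected isolate may not grow in liquid.

3. Take the isolates and the parent through at least nine transfers to match your present strain, freezing samples along the way.

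4. Revive early and late stocks together, with as little regrowth as possible, and measure them beside the March strain.

5. Use gently prepared light microscope slides for chain counts. Long chains tangle and can be missed in electron micrographs. Record the full distribution and the clumps, since short chains may be present at every stage.

6. Assess each trait independently. A strain can remain unable to swim while its growth and separation improve.

7. Sequence early and late cultures to look for secondary mutations, and put the gene back to tie the defects to it. Neither replaces the comparison in step 4.

If the fresh isolates are worse, publish both states with their passage numbers and base your severity estimate on the earliest. If they match their descendants, you can use passaged cultures for those traits. Changes within the very first colony would still escape you, and inducible depletion is the way to probe those.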